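Rescuing a mutation in a transcript that encodes two proteins

A mutation assigned to one gene of a bicistronic transcript can also deplete its partner, even when the two proteins function independently. In Drosophila, homozygotes for the point mutation moi^1 have about half as much dTgs1 protein in larval brains as heterozygotes. A moi transgene restores viability but not dTgs1. The rescued larvae make fewer peristaltic contractions, and you should expect about a fifth of adults to have defects in wing expansion and ptilinum retraction. Judging rescue by survival alone therefore leaves you with an impaired baseline.

These remaining defects come from too little functional dTgs1. Why the protein falls is unknown. Altered stability or translation of the shared message is possible but has not been shown.

For moi^1, rescue with both coding sequences intact, using the full moi-dTgs1 genomic fragment under the tubulin promoter. This restores dTgs1, improves larval movement and strongly reduces the adult defects. Do not disable the partner to avoid excess dosage, because catalytically dead dTgs1 leaves nearly as many adults affected as moi alone. Flies with one or two copies of the complete construct are viable.

For another allele, score single-gene-rescued animals beside matched controls for partner-related defects, and blot the partner if an antibody exists. If results are normal, keep that rescue. Otherwise, try both genes, adopting the construct if it corrects the deficit and examining background, insertion site and expression if not. If you cannot check, start with both genes intact.

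A workable dTgs1 blot uses 10 to 15 larval brains per sample in three independent experiments. Use custom rabbit anti-dTgs1 serum and HRP secondary at 1:5,000 each, and HRP-conjugated anti-actin at 1:100,000. Divide the signal of the roughly 60 kDa band by actin, then by the same ratio in controls. For movement, count third instar contractions per minute on 1% agarose, blind to genotype, using 10 to 12 larvae per genotype and ten repeated measurements. Score adults before discarding malformed ones, since excluding them hides incomplete rescue.

The problem is established only for moi^1 and may depend on the allele. Expect moi alone to rescue the lethality of the frameshift moi^2, though its dTgs1 level and behavior are not established. Whether other bicistronic loci behave this way and whether a native promoter rescues also remain open. Keep single-gene rescue when the partner checks out as normal or you want it partly deficient. When the allele depletes the partner and you need a healthy baseline, supply both genes intact.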